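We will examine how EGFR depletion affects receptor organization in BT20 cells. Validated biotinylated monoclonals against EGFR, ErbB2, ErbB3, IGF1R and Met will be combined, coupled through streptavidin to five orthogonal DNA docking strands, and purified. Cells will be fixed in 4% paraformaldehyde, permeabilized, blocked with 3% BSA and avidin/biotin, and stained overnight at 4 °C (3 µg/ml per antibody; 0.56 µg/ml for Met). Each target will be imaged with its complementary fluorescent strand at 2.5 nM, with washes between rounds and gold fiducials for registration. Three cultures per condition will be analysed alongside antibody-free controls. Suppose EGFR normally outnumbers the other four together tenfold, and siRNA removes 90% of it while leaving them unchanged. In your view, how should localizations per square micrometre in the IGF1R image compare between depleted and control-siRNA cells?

The IGF1R image is specific only if its docking strand is attached solely to the IGF1R antibody. Here the antibodies are combined before coupling, and streptavidin binds them indiscriminately, so all five strands end up on all five antibody types. Antibody validation and strand orthogonality cannot prevent this, and antibody-free controls will not reveal it.

Every image therefore samples all five receptors. Assuming similar labelling efficiencies, the total drops from 10 + 1 to 1 + 1. Each antibody should instead be coupled and purified separately before pooling. As written, localization density in the IGF1R image will fall to roughly a fifth of the control value, although IGF1R itself is unchanged.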